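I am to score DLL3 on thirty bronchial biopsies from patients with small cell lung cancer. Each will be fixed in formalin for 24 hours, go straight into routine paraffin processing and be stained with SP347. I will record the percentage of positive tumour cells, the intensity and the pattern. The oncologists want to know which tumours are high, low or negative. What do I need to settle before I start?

A DLL3 score comes from antibody binding to whatever survives fixation and processing, so I should think about what the tissue passes through before it reaches me.

The treatment that would worry me is long decalcification. In formalin-fixed cell blocks, 24–48 hours in Sakura TDE30, a mix of formic and hydrochloric acid, weakens the true granular cytoplasmic signal. It can also put membranous staining on negative cells, although that rests on unmeasured observation of a single line. With such an exposure, I would split known negative and low-positive tissue, decalcify half of each and compare the halves before believing any membranous-only, weak or negative result.

These biopsies, though, go from formalin directly to processing. They never meet a decalcifier, so there is no acid effect to test for. The fixative is right too, since it is Cytolyt that gives weaker DLL3 staining. Real DLL3 occurs on membranes as well as in cytoplasm, so I have no reason to set membranous staining aside here.

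I will run the routine controls, score as usual and report weak and negative results as I find them.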